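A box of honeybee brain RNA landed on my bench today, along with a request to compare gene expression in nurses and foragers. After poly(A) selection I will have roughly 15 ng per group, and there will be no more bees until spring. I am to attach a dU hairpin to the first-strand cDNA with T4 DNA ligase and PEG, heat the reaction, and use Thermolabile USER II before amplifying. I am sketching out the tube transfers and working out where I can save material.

With so little RNA, I am tempted to skip every transfer, but the arithmetic says otherwise. For every hundred ligated molecules, digesting in the spent, heated ligation would open about ten. Purifying beforehand would keep about ninety and open most of those. Easy cutting of unligated adapter in ligation buffer would tell me nothing about this gap.

My order of work is therefore to dilute the 20 µL reaction to 50 µL with water, clean it on RNA Clean & Concentrator, and recover it in 16 µL of water. Only then do 2 µL of 10× CutSmart and 2 µL of USER II go in, for a quarter of an hour at 37°C. One more column strips out the adapter scraps, and then I can work out the cycle number. The adapter should carry its dU in the stem, as the loop is a poorer target.

My recovery figure comes from model oligonucleotides and could be optimistic for these brains. I will measure it with a small amount of a product-length oligonucleotide first, and I will expect somewhat reduced complexity at this input.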